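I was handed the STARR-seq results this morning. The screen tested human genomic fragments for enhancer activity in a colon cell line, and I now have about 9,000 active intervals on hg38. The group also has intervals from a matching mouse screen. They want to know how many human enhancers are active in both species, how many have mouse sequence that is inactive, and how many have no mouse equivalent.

The last number will be the easiest to inflate. If I count whatever liftOver rejects, I will be counting omissions in one chain file along with real divergence. A reporter assay gives me genomic intervals just as ChIP does, and every alignment pipeline overlooks some intervals because of how it anchors and filters matches. Relaxing a cutoff cannot find sequence that the chains never included.

So I need a second opinion that was built independently. Ensembl's mammalian EPO will do, whereas a multiple alignment assembled from those same chains would add little. I will first bring all coordinates onto matching assemblies.

Next I will run liftOver at minMatch 0.1 and send the full list through EPO too, accepting an interval there if even one base sits opposite a mouse base instead of a gap. Success in either makes it alignable. With A placed by liftOver, B by EPO, C by both and N in total, my non-alignable fraction is 1 − (A + B − C)/N. Finding A close to B should not reassure me, since they can cover different enhancers.

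Alignable intervals that land on a mouse screen hit count as conserved. The other alignable ones stay separate from the double failures, and I will call them inactive only where the mouse library covered them.

Pooling sources pools their mistakes as well. I will tabulate both, liftOver only, EPO only and neither, verify that shared placements coincide, and look at gene order around some rescued enhancers. Then I will rerun the comparison demanding more aligned bases.

The last category could come out around half as large as liftOver suggests, but support for that size is slim, and only my table can settle it. I will label it "not alignable by either method." Any chains-only figure goes out as "not mapped by liftOver," flagged as a probable overestimate.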